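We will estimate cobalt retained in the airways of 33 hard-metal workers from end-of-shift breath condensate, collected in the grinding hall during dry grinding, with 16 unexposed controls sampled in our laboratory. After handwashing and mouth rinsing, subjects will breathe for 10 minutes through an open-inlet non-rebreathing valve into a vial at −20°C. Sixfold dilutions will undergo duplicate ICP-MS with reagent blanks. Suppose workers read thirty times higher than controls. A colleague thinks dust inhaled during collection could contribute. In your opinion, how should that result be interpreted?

The open inlet means that workers inhale grinding dust throughout collection, while controls inhale laboratory air. A non-rebreathing valve directs airflow but does not filter it, and many fine particles are exhaled again without depositing. Handwashing, mouth rinsing and reagent blanks do not address this route.

Its size can be estimated roughly. Ten minutes of breathing moves about 100 litres of air. At a plausible 10 to 50 micrograms of cobalt per cubic metre, that carries 1 to 5 micrograms. If only 0.1% reached a 1 mL condensate, it would add 1 to 5 micrograms per litre, against control levels probably in the tenths or below. Meanwhile, airway lining fluid is diluted thousands of times in condensate, so the true signal from retained cobalt is small. Freshly inhaled dust could therefore account for the whole difference.

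The colleague's concern is justified. The thirtyfold result indicates a cobalt-exposed setting, but cannot be read as airway retention, and probably reflects concurrent dust to a substantial degree. Collection should be repeated with both groups in the same clean room, after workers change clothes and breathe clean air for about 15 minutes, using a particle-filtered inlet and air blanks drawn through the whole apparatus. An excess persisting then would support cobalt originating from the airways.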